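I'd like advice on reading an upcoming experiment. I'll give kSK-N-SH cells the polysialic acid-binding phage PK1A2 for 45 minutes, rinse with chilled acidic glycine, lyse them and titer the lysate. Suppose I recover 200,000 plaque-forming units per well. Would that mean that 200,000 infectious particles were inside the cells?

Most people would reach for that acid rinse first, but it leaves PK1A2 attached to these cells and changes their shape. Your 200,000 would combine internal and surface phage in unknown proportions. Nor can you count on proteases to kill the leftovers: trypsin, subtilisin and proteinase K reduce free PK1A2's infectivity about a thousandfold at best, or not at all.

Replace the acid with the full competition procedure, which leaves no visible surface phage. After two washes in medium, give the cells three five-minute rounds of 1 mg/mL polysialic acid in medium at 37 °C and 5% CO₂, followed by five PBS washes. Detach them with brief trypsinization, pellet for four minutes at 400 × g, and wash twice more in PBS. Titer one portion intact and an equal portion lysed in a buffer that keeps phage infectious.

The intact portion should give only a small fraction of the lysate's count. Confirm that it does, subtract it, and use the difference as your number of infectious particles inside.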